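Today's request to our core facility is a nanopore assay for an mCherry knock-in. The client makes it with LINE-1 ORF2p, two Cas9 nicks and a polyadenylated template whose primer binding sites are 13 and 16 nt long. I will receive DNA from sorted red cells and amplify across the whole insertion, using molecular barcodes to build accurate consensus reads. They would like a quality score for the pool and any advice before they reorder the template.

Scoring payload identity alone would flatter this pool, and averaging the two ends would hide where it fails. I need indel-free consensus reads over all passing ones at each junction, keeping the overlong molecules. Whatever the sequencer, ORF2p's affinity for poly(A) and tolerance of mispairing can apparently start the first strand in the tail, leaving that end only about half clean. I will recommend roughly 30 nt for both sites, hoping for around four-fifths clean, and warn that 50 nt can reduce insertion. Support for those lengths is slim, so we should rerun the assay on the redesign.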